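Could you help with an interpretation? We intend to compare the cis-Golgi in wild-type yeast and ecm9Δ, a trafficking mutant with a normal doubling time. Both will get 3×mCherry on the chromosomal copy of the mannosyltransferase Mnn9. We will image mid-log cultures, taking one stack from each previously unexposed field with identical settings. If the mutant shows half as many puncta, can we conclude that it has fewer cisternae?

Most people would ask about unequal bleaching, but fresh fields and identical exposures take care of that.

I am more interested in your combining a label with a mutation and attributing the outcome to the mutation alone. Added bulk can disturb a protein's contacts, and a second alteration can magnify or mask the disturbance. One mutant yeast cell-cycle protein reportedly worsens defects in finishing mitosis when tagged, yet relieves them when untagged. Nobody knows why.

Your two alterations meet in the Golgi. Tagged Mnn9 is hard to obtain in ecm9Δ, probably because the mutant cannot tolerate a slightly weakened enzyme, so any survivor might carry a suppressor or a shortened tag. There is also a problem independent of tagging: this mutant's Golgi holds less Mnn9. Intact cisternae could fall below your detection threshold, and you would report them missing.

So that count would not establish fewer cisternae. Mnn9 and Anp1 can both be untaggable and depleted even in a mutant that grows well. Use a protein outside their pathway, preferably Yol107w-3×EGFP, which has already been made in ecm9Δ. Check its compartment against Anp1 in the wild type. In both strains, compare it with the late-Golgi marker Sec7 and measure total and punctate signal. Accept a difference only if restoring ECM9 reverses it.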